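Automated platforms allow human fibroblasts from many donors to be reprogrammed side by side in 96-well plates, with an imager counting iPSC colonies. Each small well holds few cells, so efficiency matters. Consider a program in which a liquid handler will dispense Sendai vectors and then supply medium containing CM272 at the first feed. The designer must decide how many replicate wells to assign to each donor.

Leave CM272 out of any program that delivers the factors by Sendai. Added after Sendai transduction of human fibroblasts, the drug eliminates iPSC colonies, so no number of replicate wells can compensate. Its value as an enhancer depends on the vector: it gives about three times as many colonies with inducible lentivirus and is also beneficial with episomal plasmids. A platform that is to use CM272 should therefore be built around one of those two systems. For the Sendai platform, load drug-free medium and set the replicate number from the untreated yield.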